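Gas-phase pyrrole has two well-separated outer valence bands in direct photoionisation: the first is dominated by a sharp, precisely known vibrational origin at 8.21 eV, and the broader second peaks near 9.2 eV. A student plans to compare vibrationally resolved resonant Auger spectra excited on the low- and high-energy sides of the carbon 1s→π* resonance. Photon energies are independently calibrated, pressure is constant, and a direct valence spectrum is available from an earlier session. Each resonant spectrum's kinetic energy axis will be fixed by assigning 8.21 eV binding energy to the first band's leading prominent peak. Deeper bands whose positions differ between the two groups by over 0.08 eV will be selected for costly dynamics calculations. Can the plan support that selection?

Your selection needs the two groups of spectra to share an energy scale to well within 0.08 eV. Independent photon calibration takes care of the excitation energy, constant pressure limits one source of changing potentials, and the roughly 1 eV separation makes confusion between the first two bands unlikely. What remains is the assumption that the first band's leading prominent peak is always the vibrational origin.

That is established for direct photoionisation, where the intensities reflect overlap between the neutral ground state and the ion. Resonant Auger decay passes through a core-excited state with a different geometry, whose lifetime of several femtoseconds allows the nuclei to begin moving. Tuning across the resonance changes the vibrational levels prepared, and in pyrrole also the balance between the two inequivalent carbon sites. The ion's levels stay fixed, but their intensities can change greatly. The origin could dominate on one side and be weak on the other, leaving a vibrationally excited peak as the first prominent feature.

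Would that error be large enough to matter? Ring vibrations have quanta of roughly 0.1 to 0.2 eV, so a mistake of just one quantum exceeds your threshold. It would displace every deeper band in that spectrum, creating apparent shifts or cancelling real ones. This may not happen, but your alignment would conceal it if it did, since the chosen peaks would agree by construction.

The earlier direct spectrum cannot settle the assignment. Its intensity pattern need not match the resonant one, and analyser offsets can change between sessions. Knowing the photon energy does not determine those offsets either.

The plan therefore cannot support the selection as written. Have the student record a direct valence spectrum just below the resonance alongside each resonant measurement, with the same analyser settings. Use its 8.21 eV origin and the calibrated photon energies to fix the scale, and transfer that calibration without realigning the resonant peaks. Commit calculations only to bands that still differ by more than 0.08 eV.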